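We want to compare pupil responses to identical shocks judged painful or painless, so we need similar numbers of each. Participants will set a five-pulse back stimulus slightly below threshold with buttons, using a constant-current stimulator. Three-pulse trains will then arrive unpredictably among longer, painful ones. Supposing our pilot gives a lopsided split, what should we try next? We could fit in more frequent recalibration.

Best answer: Changing electrode resistance is the usual suspect, but your stimulator compensates for that within its operating range.

Look instead at who controls the stimulus when it's set and when it's judged. People probably tolerate more when they run things themselves, and intervening pain may make them more sensitive afterwards. Your button setting is therefore likely to be too strong at test, leaving few painless trials for the pupil comparison.

More recalibration just repeats the circumstances that produced the setting. Self-set levels can hurt on most test trials despite a subthreshold target and fewer pulses, and ratings can climb even as participants choose higher currents.

Correct downwards instead. Try two pulses, or a target of −10 on a −50 to +50 scale where 0 is pain threshold. Both are untested, so repeat the pilot with the real sequence, looking for about 50% painful and confirming that the long trains still hurt. Keep recalibration between blocks, logging current and ratings. If both rise, suspect that the resetting is overshooting.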